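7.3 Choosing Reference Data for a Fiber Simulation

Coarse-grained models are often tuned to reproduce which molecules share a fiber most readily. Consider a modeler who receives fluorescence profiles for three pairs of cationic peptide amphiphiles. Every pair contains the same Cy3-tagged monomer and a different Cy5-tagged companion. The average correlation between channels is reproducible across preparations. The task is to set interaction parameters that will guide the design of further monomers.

Parameters fitted to these averages may encode the behavior of the dyes. Interchanging Cy3 and Cy5 can alter the correlation's mean and distribution, even with 5 mol% label distant from the β-sheet region. No general size or direction is known, so no standard correction exists.

Before fitting, obtain images of each pair in the opposite assignment and compare the per-fiber distributions without pooling them. Reject the imaging order if it changes, or if the shift approaches the differences among pairs.

Build the reference from two dye-free experiments. First, record circular dichroism near 220 nm for fully assembled mixtures at one total concentration, varying the mole fraction x of monomer A. Departures from xθA + (1 − x)θB beyond replicate error suggest mixing, although additivity means little when the pure signals are alike. Second, dilute pure and equimolar fibers 100-fold into D2O, verify their persistence, and track each monomer by mass spectrometry. Mixed monomers converge in exchange kinetics, whereas segregated ones stay distinct.

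Require the model to reproduce only the qualitative order these experiments share, since neither supplies block lengths.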